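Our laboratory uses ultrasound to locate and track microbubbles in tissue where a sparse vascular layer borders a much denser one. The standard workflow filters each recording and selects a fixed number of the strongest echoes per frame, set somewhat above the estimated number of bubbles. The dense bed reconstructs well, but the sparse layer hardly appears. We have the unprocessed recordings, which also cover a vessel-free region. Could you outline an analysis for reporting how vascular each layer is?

Begin by repeating one reconstruction with no restriction on detections per frame and no other changes. Look for organized vessels in the sparse layer that exceed the background in your vessel-free region. If they appear, the selection rule was hiding them. Setting the number above your bubble estimate is no guarantee, because residual tissue and noise probably use up places too. This mechanism is inferred from little evidence, so let your own rerun decide.

Unrestricted detection also accepts false peaks, so prepare a separate map for reporting:

1. Correct motion with phase correlation.
2. Remove clutter by singular value decomposition across about 800 frames, cutting at the curve's first inflection.
3. For leftover tissue, try a 50 Hz high-pass filter. It suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency), so reduce it for slower flow.
4. Subtract the intensity standard deviation of a representative vessel-free region from all data.
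5. Localize each flow direction separately with a Gaussian kernel, avoiding any routinely reached limit.
6. Link by optimal assignment, requiring at least 10 consecutive frames.

Quantify when the layers are distinct and the vessel-free region is almost clear.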